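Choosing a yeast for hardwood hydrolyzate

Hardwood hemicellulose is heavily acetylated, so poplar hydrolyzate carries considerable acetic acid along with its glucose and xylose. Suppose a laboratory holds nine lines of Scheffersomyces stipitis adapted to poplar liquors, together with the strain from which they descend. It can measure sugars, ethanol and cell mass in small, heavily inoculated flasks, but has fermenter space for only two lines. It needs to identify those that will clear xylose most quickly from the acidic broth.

A heavy inoculum divides only a few times, so its history shapes much of the fermentation. Cells raised on xylose begin with the necessary enzymes. Cells raised on glucose must make them while coping with acid, as they would midway through a hydrolyzate batch, and this can cost an unadapted strain more than half its average rate. Removing the lag by growing everything on xylose seems tidy, but a shorter lag may be precisely what adaptation achieved. Other lines may have gained only induced speed. The two kinds can exchange places when the inoculum sugar changes, so both sugars are tested.

1. Prepare two defined precultures of every strain, including the ancestor, differing only in whether they contain glucose or xylose at 50 g/L.
2. Harvest at equivalent growth stages, before sugar depletion can relieve glucose repression. After a sugar-free wash, pitch without delay at an optical density of 40–50.
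3. Incubate each inoculum in 75 g/L xylose with 0, 5, 10 and 15 g/L acetic acid at uniform pH and aeration. The acid-free flasks reveal whether a switching advantage is general or specific to acid stress.
4. Determine ethanol yield and specific uptake, q = ΔS/(t × X), where ΔS is the decline in xylose concentration, t is time since pitching and X is mean biomass concentration. Use the same t throughout, before any culture finishes its xylose.
5. Rank lines against the ancestor for each preculture, and examine the strain × preculture interaction before merging data. The switching index, glucose-grown q divided by xylose-grown q, gives the fraction of the rate retained.
6. Resolve disagreements according to the process. Whole poplar hydrolyzate calls for the glucose-grown order, whereas induced cells entering low-glucose liquor call for the xylose-grown order.
7. Confirm both specific and volumetric rates in actual hydrolyzate, where growth may be weak.

Reversals are thinly documented and their mechanism remains unknown. Comparing the two rankings shows whether a given collection has them.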